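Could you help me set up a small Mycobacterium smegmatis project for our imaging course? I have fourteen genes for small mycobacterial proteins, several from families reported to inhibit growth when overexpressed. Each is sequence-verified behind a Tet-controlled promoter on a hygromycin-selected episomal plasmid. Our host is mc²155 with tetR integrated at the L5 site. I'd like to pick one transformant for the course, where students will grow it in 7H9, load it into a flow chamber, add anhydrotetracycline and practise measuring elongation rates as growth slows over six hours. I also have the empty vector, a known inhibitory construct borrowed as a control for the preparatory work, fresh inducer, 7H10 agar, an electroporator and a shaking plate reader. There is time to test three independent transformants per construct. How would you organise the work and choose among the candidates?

You need just one clone that grows normally without inducer and slows reliably with it, and fourteen candidates give you a good chance of finding one.

Anhydrotetracycline can inhibit growth at high doses, and its solvent can contribute, but the induced empty vector will reveal either effect. It also decays in light, although fresh stock and the borrowed inhibitory construct make a failed induction easy to recognise. The episomal plasmid brings several operator copies for the integrated repressor to cover, so leaky expression could favour mutants that have lost toxicity. That should show up as scarce colonies, poor uninduced growth or disagreement among the three transformants, and you can simply drop those candidates. Hygromycin acts on translation, but resistant cells should tolerate it, and it is present with and without inducer.

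The less certain step is from plate reader to microscope. Optical density responds to clumping and lysis as well as growth, and with a doubling time near three hours, an impressive overnight effect may barely have begun by hour six. Tubing and chamber materials can also absorb inducer. I expect continuous flow to overcome that, but the response could come later than it does in a well.

Electroporate all fourteen constructs and both controls, and select on 7H10 with hygromycin and no inducer. Grow three transformants of each to early log phase in your usual 7H9 with Tween, freeze stocks, and follow split cultures with and without inducer in the reader. Favour a construct whose three clones match the empty vector when uninduced and slow clearly within two to four hours, without a fall in density. Take one clone from its frozen stock through a six-hour rehearsal in the course chamber, and use it if the cells stay measurable as elongation slows.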